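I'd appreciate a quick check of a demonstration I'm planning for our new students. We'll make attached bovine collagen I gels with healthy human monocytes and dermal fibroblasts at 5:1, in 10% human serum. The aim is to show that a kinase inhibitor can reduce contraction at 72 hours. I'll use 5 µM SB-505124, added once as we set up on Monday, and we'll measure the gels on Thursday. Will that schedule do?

Yes, it will. Dosing at setup causes trouble in these gels with tofacitinib, which at 1 µM curbs contraction strongly when given at 24 hours but not when given straight away. Your compound is the TGF-β receptor inhibitor SB-505124, and immediate addition is exactly when it works. Waiting until Tuesday would lose the effect, so your demonstration needs no delayed group. Prepare replicate drug and vehicle gels with equal solvent, and include a viability check. Add the 5 µM dose at setup on Monday and measure on Thursday as planned.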